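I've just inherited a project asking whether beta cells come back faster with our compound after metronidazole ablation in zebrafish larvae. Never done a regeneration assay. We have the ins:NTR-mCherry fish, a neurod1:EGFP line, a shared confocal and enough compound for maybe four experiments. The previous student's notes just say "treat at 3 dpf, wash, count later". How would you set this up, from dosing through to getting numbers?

I'd ablate from 3 to 4 dpf, add compound after washout, and count beta cells at 6 dpf. Pilot without compound first, counting at 0, 24, 48 and 72 hours to find when recovery is clear but incomplete.

1. Cross the lines and sort double positives. The neurod1:EGFP marks endocrine cells broadly, locating the islet after ablation.
2. Treat for 24 hours in the dark at 28.5 °C with fresh 10 mM metronidazole in E3 with 0.2% DMSO.
3. Wash three times and check ten larvae. Expect almost no intact beta cells, versus roughly 30 normally. If several survive, extend treatment.
4. Randomise into ablated and unablated groups, each with compound or matched vehicle, using 15 to 20 larvae per group and refreshing daily. NECA is a useful positive control.
5. Fix in 4% PFA overnight at 4 °C, stain with DAPI, and mount right side towards the objective. Take 40x stacks through the islet at 1 to 2 µm steps.
6. Count nuclei surrounded by mCherry, blinded, because bright debris inflates area measurements.

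Spend one experiment on doses (try 1, 3 and 10 µM if potency is unknown) and three on independent clutches at the best tolerated dose, treating clutch as a block in the analysis. Check your protocol covers work beyond 5 dpf, including feeding.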